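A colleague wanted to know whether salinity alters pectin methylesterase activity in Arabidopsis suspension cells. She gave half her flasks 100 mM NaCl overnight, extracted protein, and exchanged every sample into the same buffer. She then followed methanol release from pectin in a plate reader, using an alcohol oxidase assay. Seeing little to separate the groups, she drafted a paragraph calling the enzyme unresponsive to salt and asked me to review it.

An extracted enzyme works at the rate set by the ions in the assay well, whatever surrounded it in the cell wall. Her readings therefore describe extractable activity. In seedlings, salt appears to speed up existing pectin methylesterase without adding more, and buffer exchange would remove such an effect. Whether cultured cells behave likewise needs checking, so I suggested these steps.

First, she should prepare at least three independent extracts using 500 mM KCl, so that controls meet no added NaCl. Most importantly, she should assay each one both with and without 100 mM NaCl in the reaction, keeping protein and carried-over KCl equal. Each condition needs boiled extract and its own methanol standards, since salt could affect the detection reaction.

Next, she should prepare alcohol-insoluble residue from treated and untreated cells, extract pectin in boiling water, and spot 5 µg of sugar for probing with 2F4 and JIM5.

Faster methanol release in salted wells, together with more de-esterified pectin in treated cells, would point to activation. For now, her paragraph can say only that she detected no change in extractable activity.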